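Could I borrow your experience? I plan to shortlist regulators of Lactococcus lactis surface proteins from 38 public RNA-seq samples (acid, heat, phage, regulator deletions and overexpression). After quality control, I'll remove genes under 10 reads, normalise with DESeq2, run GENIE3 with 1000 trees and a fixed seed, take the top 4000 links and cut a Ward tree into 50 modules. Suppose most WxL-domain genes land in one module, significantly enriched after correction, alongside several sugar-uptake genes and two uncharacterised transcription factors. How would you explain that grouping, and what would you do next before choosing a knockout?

The sugar-uptake genes are the best clue. WxL proteins commonly belong to cell-surface complexes encoded in csc-type clusters, which are associated with carbohydrate use in lactic acid bacteria. Acid, heat and phage can all change growth and sugar flux, so genes under carbon catabolite control could move together across your samples.

I would consider whether the 4000-link cutoff created the module. It would have to be held together mainly by links near the threshold, whereas strongly co-expressed genes tend to rank well above it. Peripheral members may shift, possibly including your two transcription factors, but the core is unlikely to dissolve. Reclustering at 2000 and 8000 links will show which members are secure.

Operon structure matters more for the enrichment. Neighbouring WxL genes may share a transcript, so they are not independent evidence. If they all come from one locus, the p-value says little, while agreement among separate loci supports common regulation. Differences between studies could also group them, particularly glucose versus lactose media, so check that the pattern holds within studies. A medium effect would itself fit carbon control.

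My leading explanation is a shared response to carbon availability, probably through CcpA, with the two transcription factors being either local regulators or fellow targets. CcpA need not appear in the module, because its activity depends on phosphorylated HPr more than on its own transcript level. Before choosing a knockout, map the operons, search their promoters for cre sites, and inspect any ccpA deletion data. Then rank the two factors by link strength, family, genomic neighbourhood and shared upstream motifs, and measure WxL transcripts on glucose versus galactose or cellobiose at matched growth phase. Delete the factor with the best promoter evidence, with a ccpA mutant for comparison, and test both under conditions where the WxL genes are expressed.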